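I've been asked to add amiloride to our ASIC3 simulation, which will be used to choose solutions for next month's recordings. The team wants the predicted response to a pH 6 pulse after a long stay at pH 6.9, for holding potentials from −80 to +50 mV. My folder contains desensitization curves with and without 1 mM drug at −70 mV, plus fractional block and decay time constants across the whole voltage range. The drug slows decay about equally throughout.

The prediction hinges on how many channels survive pH 6.9. I could scale block with voltage and keep the midpoint shift constant, but the decay data don't justify that. Amiloride keeps slowing decay at positive voltage while its steady-state shift nearly disappears, possibly because drug leaving the pore no longer obstructs desensitization. A constant shift could be about fivefold too large there, and I would promise healthy currents from mostly desensitized channels.

So I need control and drug curves at +50 mV, with concurrent repeats at −70 mV and matched calcium and pipette solutions. I'll request 20 seconds of conditioning from pH 8, drug during conditioning only, a pH 6 test, and a check with longer conditioning. Points should be 0.05–0.1 units apart near the control midpoint and extend well into acid.

I'll fit 1/[1 + 10^(n(pH50 − pH))] with n free, then give availability, block and decay separate voltage terms. Two voltages won't define the shape between them, so intermediate predictions stay provisional until we measure one or two.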